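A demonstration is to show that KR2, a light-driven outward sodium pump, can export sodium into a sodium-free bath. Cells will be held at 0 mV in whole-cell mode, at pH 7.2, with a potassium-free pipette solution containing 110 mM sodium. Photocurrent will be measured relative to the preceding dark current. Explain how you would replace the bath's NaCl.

**Model answer.** Substitution can mislead whenever the replacement produces the response being measured. A control RNA in a silencing screen, for example, may itself lower expression, possibly by matching an unintended gene, and so disguise real decreases.

For KR2, the corresponding risk is weak potassium pumping, which probably also yields a small late O signal in spectra. Reports disagree, so experiments exposing the uptake side to potassium need checking against potassium-free buffer with equal sodium. Nor can a missing O signal identify protons as the cargo.

To be pumped, however, potassium must be supplied to the cytoplasmic side. Here the pipette controls that side and keeps it rich in sodium. Ordinary substitution is therefore suitable. Replace bath NaCl with equimolar KCl at the same pH, let the dark current settle, and record the outward photocurrent.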